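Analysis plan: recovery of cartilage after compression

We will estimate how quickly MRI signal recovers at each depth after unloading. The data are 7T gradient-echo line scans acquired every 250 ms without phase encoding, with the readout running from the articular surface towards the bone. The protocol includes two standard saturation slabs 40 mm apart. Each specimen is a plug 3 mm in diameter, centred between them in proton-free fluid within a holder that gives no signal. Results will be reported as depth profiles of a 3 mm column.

We will take the column's width from the specimen diameter. A separate calibration of slab spacing is needed when signal-producing material extends beneath the slabs, because their gradual edges let it contribute to an unencoded line. Here the plug is the only source of signal. The sampled column cannot exceed 3 mm, and the slabs lie well away from it. We will therefore analyse the profiles as acquired.

Each readout will be Fourier transformed, and the articular surface and bone boundary will be located in every profile. Depth will be expressed as a fraction of cartilage thickness, so that re-expansion does not move tissue between bins. Signal will then be averaged within superficial, middle and deep zones and divided by each zone's value before loading.

For each zone, we will report the time taken to complete half of the observed recovery. Plugs will be summarised individually before results are pooled, with plugs from the same donor treated as related observations. The methods will state the plug diameter, slice thickness and readout resolution.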